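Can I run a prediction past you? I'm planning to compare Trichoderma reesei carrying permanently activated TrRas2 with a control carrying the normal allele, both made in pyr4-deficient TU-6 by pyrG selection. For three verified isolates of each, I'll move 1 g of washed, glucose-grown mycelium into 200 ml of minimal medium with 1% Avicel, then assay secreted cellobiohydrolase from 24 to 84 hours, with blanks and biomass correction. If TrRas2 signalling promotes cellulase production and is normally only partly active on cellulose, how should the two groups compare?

The activated TrRas2 isolates should secrete more cellobiohydrolase per unit biomass than the controls. If the normal protein is only partly active on cellulose, there is room for more signalling, and locking it on should increase cellulase production while Avicel supplies the induction.

Could pyrG integration produce a difference by itself? Restoring uridine synthesis certainly changes growth, so that would matter if you were comparing against untransformed TU-6. But both of your groups carry the marker and went through the same selection. An insertion site might affect an individual isolate, but it is unlikely to shift three independent isolates in the same direction in only one group, so it doesn't change my prediction.

Washing removes residual glucose that would repress cellulase genes, and equal inocula with biomass correction keep the comparison fair. The gap may be small at 24 hours, while induction is getting under way, and should become clearer as enzyme accumulates. I can't predict the fold change, but I'd expect the activated group to be ahead over the later samples.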